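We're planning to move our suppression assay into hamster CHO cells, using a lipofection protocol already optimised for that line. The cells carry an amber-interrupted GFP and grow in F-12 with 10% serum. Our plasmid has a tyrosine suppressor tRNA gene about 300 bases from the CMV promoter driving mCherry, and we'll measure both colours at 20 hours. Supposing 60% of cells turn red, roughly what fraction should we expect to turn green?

Most people would worry about delivery in a new line, but an optimised protocol and 60% red cells would dispose of that. I'm more interested in your predicting one gene's activity from that of another a short distance along the same DNA. Closely linked units can affect each other unequally, even when separate polymerases serve them, so the healthy one makes a poor guide. The explanation may lie in where such plasmids sit in the nucleus, although this hasn't been proved.

Your red signal comes from Pol II, whereas green requires a Pol III product. In lipofected human cells, a strong Pol II cassette this close can lower the fraction showing suppression severalfold, to less than 2% at 20 hours, in either tandem or convergent arrangement. Marker frequency and the brightness of the remaining positives stay near normal. I can't give you a number for CHO, but I suspect green cells will be far scarcer than red, and you might wrongly decide that hamster cells use this tRNA badly.

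For now, allow for about a tenth of the positives that a tRNA-only plasmid would give. Then settle it with one plate comparing tRNA alone, your current plasmid, that plasmid with its Pol II cassette inactivated, and tRNA plus mCherry on separate plasmids. Match copy numbers, add promoterless filler, and include mCherry alone for background. Count green cells out of all live cells at 12 and 20 hours. If the cassette is interfering, your current plasmid should trail both the tRNA-only and inactivated versions. In that case, adopt the two-plasmid mixture, provided it keeps pace with tRNA alone.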